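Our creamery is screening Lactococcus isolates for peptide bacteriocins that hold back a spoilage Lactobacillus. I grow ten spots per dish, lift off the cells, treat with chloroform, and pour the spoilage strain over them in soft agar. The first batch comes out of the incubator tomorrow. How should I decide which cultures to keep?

Most people keep whatever sits inside a round halo, but that can miss producers and reward bystanders. Readily diffusing inhibitors give halos, whereas a poorly diffusing peptide may be dragged by the pour into smears and distant patches. Search each whole dish and treat those shapes as possible activity. Retest suspects one per dish, beside a producer-free control, and retest all ten when the origin is uncertain. Keep cultures that inhibit repeatedly in any shape. The evidence is slim and comes from Bacteroides, so check whether smears follow a changed pouring direction.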